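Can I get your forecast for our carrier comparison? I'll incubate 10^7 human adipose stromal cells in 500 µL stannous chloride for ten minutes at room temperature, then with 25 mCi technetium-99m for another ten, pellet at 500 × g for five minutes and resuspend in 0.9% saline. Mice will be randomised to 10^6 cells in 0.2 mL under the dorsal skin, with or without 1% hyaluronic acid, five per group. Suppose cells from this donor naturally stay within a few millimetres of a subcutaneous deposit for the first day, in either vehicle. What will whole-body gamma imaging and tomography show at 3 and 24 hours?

Technetium-99m has a six-hour half-life, so my first thought is whether there will be enough left to see the next day. About 70% remains at 3 hours and 6% at 24 hours. Each mouse gets a tenth of the preparation, which is at most 2.5 mCi. Even if only a fifth of that binds, you inject roughly 500 µCi and have about 30 µCi after a day, before biological losses. Concentrated in one small deposit, that is readily imaged with a longer acquisition, so decay will not spoil the late scan.

Pelleting removes most of the unbound activity. A little carryover or eluted label may show in the kidneys and bladder, or in the thyroid and stomach if it is pertechnetate. That would be ordinary tracer clearance, and the deposit should remain the dominant feature.

I therefore expect one compact hot spot under the dorsal skin at 3 hours, and a much fainter one in the same place at 24 hours, in both groups. Tomography should place it in the subcutaneous layer, with no convincing accumulation of cells in the lungs, liver or spleen. Movement of a few millimetres is comparable to the size of the injected bleb and the blur of the image. Since these cells stay put in either vehicle, the scans should look essentially alike with and without hyaluronic acid.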